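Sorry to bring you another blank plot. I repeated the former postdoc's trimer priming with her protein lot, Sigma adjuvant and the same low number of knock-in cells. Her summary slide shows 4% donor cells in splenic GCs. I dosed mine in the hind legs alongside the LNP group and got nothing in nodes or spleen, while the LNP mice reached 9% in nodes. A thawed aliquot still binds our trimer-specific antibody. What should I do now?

I'd repeat it with the protein given intraperitoneally, as her splenic readout suggests she did. Matching the LNP route seems fair, but soluble trimer in Sigma adjuvant can barely prime rare cells from muscle even when the same dose works intraperitoneally. The trimer may lose its shape in muscle, though the reason is uncertain. Your blank plot is useful, because the LNP group shows that the cells and staining work, and the antibody binding argues against a dead lot.

Ask her, or find the notebook or animal records, for route, dose, mixing, harvest day and what the 4% was gated on. Then run intraperitoneal protein with intramuscular protein as a route control, using one cell transfer, four or five mice each and a couple of intramuscular LNP controls. Without her details, I'd use 10 µg mixed 1:1 with adjuvant, in 200 µL intraperitoneally or 50 µL per leg, and read spleen, nodes and epitope-specific serum IgG at days 8 to 10. Warm and vortex the adjuvant before adding the protein, then mix gently for at least 25 minutes.

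Beforehand, repeat your binding test after a few hours in adjuvant at 37°C, since a good thawed aliquot could still fall apart once mixed.

If only intraperitoneal dosing works, use it, remembering that any difference from the LNP group then reflects route and tissue as well as format. If both fail and host GCs are weak too, replace the adjuvant. If host GCs are strong but lack donor cells, try tenfold more precursors with intraperitoneal dosing, or a nanoparticle version of the trimer.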